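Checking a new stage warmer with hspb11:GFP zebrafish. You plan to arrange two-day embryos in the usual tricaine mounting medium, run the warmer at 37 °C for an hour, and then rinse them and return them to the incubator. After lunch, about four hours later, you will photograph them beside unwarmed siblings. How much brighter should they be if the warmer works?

The fluorescence you photograph comes from GFP made after the promoter was switched on, so it reflects conditions during the warm hour. Routine tricaine during that hour abolishes induction, even if you rinse it away afterward. Expect no detectable brightening, even from a perfect warmer. Mild heat probably drives this reporter through extra muscle activity, which the anesthetic stops. Before adjusting or returning the equipment, warm embryos in tricaine-free medium, where you can expect a clear rise 4–5 hours later. Anesthetize warmed and unwarmed siblings alike, just before photographing them.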